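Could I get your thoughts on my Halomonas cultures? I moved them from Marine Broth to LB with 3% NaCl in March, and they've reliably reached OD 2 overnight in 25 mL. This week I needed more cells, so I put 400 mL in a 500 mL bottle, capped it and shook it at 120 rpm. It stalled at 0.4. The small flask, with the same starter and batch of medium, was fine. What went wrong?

They almost certainly ran out of oxygen. Halomonas grows best with plenty of air, and 400 mL in a capped 500 mL bottle has little headspace, a small surface and hardly any mixing at 120 rpm. Your healthy small flask clears both the starter and the medium.

Next time, put the 400 mL in a 2 L Erlenmeyer flask, baffled if possible, with a foam plug or loose foil cover. Inoculate at 1:100 from a fresh starter and shake at 200 to 220 rpm at your usual temperature. Two 1 L flasks with 200 mL each, or four 500 mL flasks with 100 mL each, will do just as well, as long as none is more than a fifth full. Prewarm the medium and allow a few extra hours to reach OD 2. If the baffles raise much foam, add a drop of sterile antifoam.

If bottles are all you have, use 50 to 75 mL per 500 mL bottle, with the caps loosened and taped in place. If the shaker can't go above 120 rpm, use baffled flasks filled to about a tenth.

I'd start afresh for the experiment, since oxygen-starved cells won't be physiologically comparable with your earlier cultures.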